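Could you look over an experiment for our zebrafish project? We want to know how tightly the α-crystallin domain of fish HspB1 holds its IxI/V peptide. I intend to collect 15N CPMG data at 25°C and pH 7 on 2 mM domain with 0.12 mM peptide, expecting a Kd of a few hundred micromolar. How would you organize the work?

Add an HSQC titration to about 95% saturation, and compare the two Kd values. For the human domain, a fit with one R2 for both states gets the shift differences right yet puts Kd about ten times too high. Whether the fish protein follows suit is unknown, and this comparison will tell you.

Watch for groove peaks that remain faint at the last additions, and see whether their lineshapes require a large bound R2 after allowing for binding exchange. If faint peaks come with conflicting affinities, confirm your concentrations. Then hold the bound fraction at approximately [peptide]/([sites] + titration Kd), using total concentrations, and let bound R2 vary.

Is success guaranteed? It isn't. This reconciles the datasets for human HSP27, but even there nobody can promise more accurate rates, and any peptide shortage gets absorbed into bound R2.

Keep the shared R2 if both states relax alike and the affinities match. If you find faint peaks and a mismatch, use the constrained fit and quote the titration Kd.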